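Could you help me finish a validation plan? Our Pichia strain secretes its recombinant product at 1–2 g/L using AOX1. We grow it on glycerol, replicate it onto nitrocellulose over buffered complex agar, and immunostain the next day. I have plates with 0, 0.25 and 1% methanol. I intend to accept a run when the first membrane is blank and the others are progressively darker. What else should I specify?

A strong AOX1 secretor can give maximal membrane staining without added methanol, so your criteria could reject sound runs. Low-level expression after leaving glycerol probably accumulates until detection saturates.

Put an empty-vector strain on each membrane, and accept runs where it stays pale while your producer stains. Drop the requirement for progressive darkening. If you must demonstrate dose dependence, add a weak secretor and plates spanning about 0.05–0.2% methanol. There is little evidence on how widely this holds, so pilot your strain, isolating the zero plate from methanol vapor, before fixing the criteria.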